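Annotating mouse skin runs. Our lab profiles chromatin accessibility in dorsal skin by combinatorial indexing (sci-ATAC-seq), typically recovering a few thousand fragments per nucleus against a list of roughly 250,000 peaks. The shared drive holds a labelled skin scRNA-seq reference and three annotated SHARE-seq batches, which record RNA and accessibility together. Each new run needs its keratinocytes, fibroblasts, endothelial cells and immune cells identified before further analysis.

A few thousand fragments spread over 250,000 peaks leave nearly every peak empty in each nucleus. This is probably why per-gene totals can transfer labels better, despite omitting distal enhancers.

1. Sum fragments over each gene plus 2 kb upstream. SHARE-seq pairing would permit peaks, but these gene activity scores are less sparse.
2. Use one gene annotation and one normalization for both platforms, so that their values are comparable.
3. Keep SHARE-seq as the bridge in Seurat bridge integration, because its paired measurements tie accessibility to expression.
4. Compute the bridge's ATAC reduction from gene activity and project the new run into it. Reusing a peak reduction would bypass step 1.
5. Map the bridge's RNA to the reference and transfer the labels, since the reference defines our cell types.
6. Rotate the three batches as bridge, predicting the other two from ATAC alone with each input. Harmonize label names and compare the mean of the per-type error rates. Support for our default is limited and comes from another tissue, and peaks might win for deeper runs or enhancer-defined states.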